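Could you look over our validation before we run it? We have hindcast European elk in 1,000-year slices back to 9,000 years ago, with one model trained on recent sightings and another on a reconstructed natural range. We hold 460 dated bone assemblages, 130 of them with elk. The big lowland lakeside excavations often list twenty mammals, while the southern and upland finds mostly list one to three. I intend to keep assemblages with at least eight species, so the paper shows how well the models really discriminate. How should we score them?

Your long lists come from lowland lakesides, which both models probably rate as good elk habitat. An eight-species minimum will keep those sites, including the ones without elk, and remove many southern absences that the models get right. It will also remove outlying elk finds that they miss. So expect lower specificity, AUC and true skill statistic (TSS), with higher sensitivity and precision. TSS drops whenever specificity loses more than sensitivity gains. That forecast rests on limited evidence, and its size is unknown for elk.

Begin by setting both thresholds from modern data. Enter each assemblage in all slices touched by its date range, and make sure the reconstructed range was not built from your test bones.

Next, test my forecast. Among assemblages without elk, what fraction of rich ones and of poor ones is predicted suitable? If the rich fraction is larger, specificity will decline. The same result among assemblages with elk means sensitivity will climb.

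Then replace your single cutoff with a series. Start with all 460 and step up by one species towards ten, halting if presences or absences run short. At each step, tabulate prevalence, AUC, hits (a), false alarms (b), misses (c) and correct absences (d), and calculate:

- Sensitivity = a/(a+c)
- Specificity = d/(b+d)
- TSS = sensitivity + specificity − 1
- Precision = a/(a+b)
- Sørensen = 2a/(2a+b+c)
- F2 = 5a/(5a+b+4c)

Lead with sensitivity, F2 and Sørensen, because a large excavation can still miss elk. Higher prevalence alone inflates the last two, and a generous map can do well on all three. Show modern fit, fossil TSS and AUC, and an "elk everywhere" baseline beside them. Fossil scores may be modest even before filtering.

Your headline should be whether the same model wins within every cutoff. A sinking AUC does not by itself condemn either model or the filter.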